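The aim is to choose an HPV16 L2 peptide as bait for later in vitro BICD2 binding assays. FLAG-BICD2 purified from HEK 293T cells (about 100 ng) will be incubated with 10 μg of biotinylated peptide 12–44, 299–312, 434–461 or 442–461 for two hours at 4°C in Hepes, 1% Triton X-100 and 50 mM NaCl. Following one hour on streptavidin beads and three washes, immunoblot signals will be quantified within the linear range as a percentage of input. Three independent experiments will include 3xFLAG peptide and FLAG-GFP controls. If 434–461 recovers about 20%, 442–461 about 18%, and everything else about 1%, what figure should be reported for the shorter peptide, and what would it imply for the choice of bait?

The direct reading is that peptide 442–461 recovers about 18% of input BICD2, against 20% for 434–461 and a background of about 1%. This is roughly 18 times background and about 90% of the longer peptide's recovery (17/19 after subtraction). We will report the mean and spread of the three experiments. A gap of two percentage points is within ordinary immunoblot variation, so residues 434–441 would appear dispensable for capture under these conditions.

That reading could mislead if purified, tagged BICD2 binds peptides that the native protein would ignore when surrounded by its partners and competitors. This would matter for a claim about binding in infected cells. Here, however, we are choosing bait for further in vitro assays, so the purified protein is the relevant material. The low FLAG-GFP signal argues against binding through the tag, and the two inactive L2 peptides show that BICD2 does not stick to just any peptide-coated bead. Competition from cellular proteins would therefore not alter this choice.

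The straightforward reading holds. We will report 442–461 as recovering about 18% of input, comparable to 434–461, and take this 20-residue peptide forward as the bait, with 12–44 or 299–312 as the negative control.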